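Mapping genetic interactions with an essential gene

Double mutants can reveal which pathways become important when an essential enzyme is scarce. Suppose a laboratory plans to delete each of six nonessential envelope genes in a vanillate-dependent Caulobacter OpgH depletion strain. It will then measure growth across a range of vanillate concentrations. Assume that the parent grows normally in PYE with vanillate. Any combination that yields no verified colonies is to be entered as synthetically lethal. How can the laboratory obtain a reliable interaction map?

The map depends first on the medium in which the double mutants are made. Strains with engineered OpgH expression can fail to be recovered in PYE while being obtainable in M2G minimal medium. Because the finished depletion strain looks healthy in PYE with inducer, a failed construction is easily blamed on the second mutation, and a false interaction enters the map. The medium effect has been described only briefly, and neither its size nor its cause is known. Each added deletion should nevertheless be treated as a fresh construction and carried out in M2G.

1. Prepare the agar. Autoclave 465 mL water with 7.5 g agar and let it cool. Add 25 mL of 20× M2 salts, 500 µL of 500 mM MgSO4, 500 µL of 10 mM FeSO4/10 mM EDTA, glucose to 0.3%, the selection supplements and vanillate, starting at 0.5 mM.

2. Introduce each deletion at 30°C with vanillate present at every stage. M2G does not keep depleted cells alive.

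3. Wait longer than for PYE plates, then verify both the new deletion and the original depletion genotype.

4. Investigate each missing combination. Divide that construction and a neutral deletion between M2G and PYE, holding inducer and selection constant, and genotype about 24 colonies from each medium.

5. Read the control first. Its failure calls for troubleshooting the procedure. Recovery of the control alone calls for checks of complementation and construct toxicity. Recovery of the verified double mutant on either medium shows that it can be made.

6. Grow the finished strains in one common medium for the vanillate titration. Liquid PYE with vanillate is suitable for the starter cultures.

Score interactions from the growth of verified strains. Enter any combination that remains missing as "not recovered", with the media tried, and require an independent test before calling it synthetically lethal.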